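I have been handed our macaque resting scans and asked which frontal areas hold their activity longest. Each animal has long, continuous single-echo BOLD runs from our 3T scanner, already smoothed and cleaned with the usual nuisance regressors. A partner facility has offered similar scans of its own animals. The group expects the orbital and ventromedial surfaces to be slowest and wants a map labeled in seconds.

A rushed map could label the worst-imaged cortex as the slowest. In smoothed human scans, ventromedial voxels with poor signal can show longer autocorrelation despite denoising. One untested explanation is that smoothing suppresses thermal noise and leaves slow fluctuations from breathing, movement and drift. Labs disagree even about humans, so I must test this in our monkeys.

First I will calculate temporal signal-to-noise ratio (tSNR) for every voxel, dividing its temporal mean by its standard deviation. The mean has to come from before denoising removed it.

Then I will compute autocorrelations to about 100 seconds, going further if they are still falling, and use medians across voxels for area summaries. Fitting A(t) = a·exp(−bt) + c gives the time to reach 0.1 as ln[a/(0.1 − c)]/b. Fits with c ≥ 0.1 never get there, so I will flag them and try other thresholds too.

The next part matters most. I will plot decay time against tSNR, watching for a downward slope, and regress out tSNR within each facility's data separately. With both residual maps on one template, I will correlate them. Agreement would show reproducible structure beyond tSNR, though similar skulls could also produce similar artifacts.

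For a reference, I will use a well-imaged visual area in the same animals and see whether frontal cortex remains slower among voxels matched on tSNR. I will lead with that ranking, since values in seconds can shift twofold between acquisitions. Any measure of how long multivoxel patterns persist needs the same care.

Finally, I will vary smoothing and high-pass filtering. The dependence might reverse in fine, unsmoothed voxels dominated by thermal noise. Stronger filtering might weaken it, but would also remove some of the slow neural activity we want.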